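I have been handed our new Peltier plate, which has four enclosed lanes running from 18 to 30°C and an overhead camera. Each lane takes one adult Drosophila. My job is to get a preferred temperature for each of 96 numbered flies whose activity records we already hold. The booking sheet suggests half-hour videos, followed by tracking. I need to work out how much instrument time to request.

What I need is each fly's settled position. A lone fly gets there in about three minutes, so one photograph then, converted using the lane's temperature calibration, should tell me much the same as a long video. Half-hour runs would occupy over twelve hours, and preference warms as the light period advances. With two minutes for reloading, 24 short rounds fit all 96 flies into two mid-afternoon hours. That settling time has limited testing behind it, so I will first compare readings at 3, 10 and 20 minutes in these lanes.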